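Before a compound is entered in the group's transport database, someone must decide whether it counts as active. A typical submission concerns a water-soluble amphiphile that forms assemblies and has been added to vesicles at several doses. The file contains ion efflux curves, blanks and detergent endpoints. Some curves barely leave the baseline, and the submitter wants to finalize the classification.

1. Use 5 mM DMSO stocks by default, added straight to stirred vesicles, because plain-water delivery can hide activity in chloride-electrode measurements.
2. Rerun aqueous negatives this way before classifying them, subtracting matched blanks because DMSO can cause leakage.
3. Check both deliveries at equal doses in your own assay, as experience elsewhere is mixed. Some compounds work equally well from 95:5 water/ethanol in pH-gradient measurements, and nobody knows why the outcomes diverge.
4. Enter the stock solvent and concentration, since the classification may depend on them.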